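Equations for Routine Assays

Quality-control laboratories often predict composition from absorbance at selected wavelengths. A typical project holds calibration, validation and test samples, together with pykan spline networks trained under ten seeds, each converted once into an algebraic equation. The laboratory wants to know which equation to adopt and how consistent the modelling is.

Each equation arises from edge-by-edge function choices that seem sensitive to floating-point noise. It is thus one draw among its seed's possible outcomes, however exactly the network repeats.

Take at least three seeds, including the poorest and the favourite, and repeat each unchanged about six times, storing every equation. Score agreement between equation predictions e and network predictions n on validation samples as 1 − Σ(e − n)²/Σ(n − mean(n))². Low values expose failed conversions. Adopt a stored equation that is both faithful and accurate, and describe within-seed and between-seed variation separately.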